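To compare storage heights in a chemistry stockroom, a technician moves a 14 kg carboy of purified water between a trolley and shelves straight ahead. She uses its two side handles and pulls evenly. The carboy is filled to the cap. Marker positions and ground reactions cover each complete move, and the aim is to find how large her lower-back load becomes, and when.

Let the carboy have mass m and acceleration a, with gravity vector g. If it exerts F on each hand and receives support S from a surface, then ma = mg + S − 2F. Hence:

F = −(m/2)(a − g) + S/2.

The customary estimate drops S. Yet S fades gradually at pickup and builds gradually at placement, so each modelled hand carries an extra downward S/2 just when spinal load tends to peak. Peaks in the first and last quarters can consequently be up to about 25% too large, early at pickup and late at placement.

Motion cannot separate S from F, so measure the hand loads with six-axis handle sensors. Transform forces, moments and application points into laboratory coordinates, and apply them without adding carboy mass.

The same balance supplies a check. Measured ground reactions cannot support fictitious weight, so it appears as an artificial vertical force at the pelvis. This residual's maximum should remain below 5% of peak net external force. Whole-phase averaging dilutes the brief error, so distrust spinal loads at any spike.

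Not every laboratory finds this bias, so test both calculations on your carboy.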